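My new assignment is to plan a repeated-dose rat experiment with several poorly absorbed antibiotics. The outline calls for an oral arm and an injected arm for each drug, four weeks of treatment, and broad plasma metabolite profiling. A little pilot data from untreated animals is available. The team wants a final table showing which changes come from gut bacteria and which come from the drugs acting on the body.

Everything hinges on whether the injected arms leave the gut alone. They may not: even renally cleared vancomycin, given intraperitoneally, can produce an oral-like profile. The evidence is slim and biliary delivery unproven, so I will measure fecal drug and community composition in every arm. Switching to subcutaneous dosing is no proven fix.

I expect hippuric acid to drop by either route, but it also reflects host conjugation, and I will need kidney injury markers to interpret it. Secondary bile acids may drop after injection too. A rise in taurine-conjugated primary bile acids points more selectively to gut exposure, though its absence cannot rule out microbial effects.

Each route gets its own vehicle, with standardized fasting and bleeds on days 7, 14 and 28. Cholic acid can vary a thousandfold among controls, so pilot variance sets group size.

I will analyze log10(value / concurrent untreated median), with treatment and day fixed and animal random, then cluster the drug-versus-vehicle t-values of responsive metabolites. Any injected arm that joins the oral arms and repeatedly loses several secondary bile acids will not be subtracted as a systemic baseline.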